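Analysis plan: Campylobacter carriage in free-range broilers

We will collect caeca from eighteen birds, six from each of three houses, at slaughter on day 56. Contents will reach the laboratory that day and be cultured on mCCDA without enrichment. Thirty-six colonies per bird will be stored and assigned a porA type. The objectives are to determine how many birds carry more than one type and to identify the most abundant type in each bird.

The natural first analysis is to count colony types and, where all 36 agree, cap the others at 1 − 0.05^(1/36), or 8%, with 95% confidence. We will not apply this cap to the caecum or to total plate growth, because it describes only pickable colonies. Picks often omit a co-dominant type that grows on the plate, and can consist entirely of a minority type. Raising the colony count would not remove this bias. Both objectives will therefore be assessed from direct amplicon reads.

**Material.** Each mixed sample will be divided for freezing and plating. After isolates are taken, all growth, including confluent zones, will be collected. DNA will be extracted from this sweep and from bead-beaten frozen contents, then diluted tenfold, or further if inhibition persists.

**Sequencing.** The porA short variable region will be amplified in triplicate with a high-fidelity enzyme and sequenced deeply. Each run will carry blanks and a mixture of known composition.

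**Processing.** Exact variants will be called with length variation permitted. We will exclude chimeras, sequences with stop codons and variants with no more than ten reads across the dataset. Other rare variants will be flagged as possible errors or barcode cross-talk. Libraries will be subsampled equally after rarefaction plateaus are confirmed.

**Comparisons.** Sweeps will establish culturability. Their departure from direct proportions will be expressed as Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Each unpicked type will receive a chance-miss probability, (1 − p)^36. At p = 0.3, for example, this is about three in a million, which would indicate systematic disagreement.

**Reporting.** Birds with only matching colony data will be listed as having one type detected, with dominance and mixed carriage undetermined. Because support for the bias comes from limited settings, we will assume no particular size for it. We will note that PCR can distort proportions and that strains can share a porA type.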